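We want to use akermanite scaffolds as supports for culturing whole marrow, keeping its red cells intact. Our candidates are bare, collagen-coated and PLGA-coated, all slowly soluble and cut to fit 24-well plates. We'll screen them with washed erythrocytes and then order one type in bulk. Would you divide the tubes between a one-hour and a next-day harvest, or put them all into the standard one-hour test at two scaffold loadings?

I would divide the harvests, because your test would otherwise be much shorter than the exposure that it represents. Injury that takes time to emerge is invisible on a timetable designed for rapid injury. Prion researchers face this with brain slices from normal mice, which lose neurons long after slices that overproduce prion protein do. On the faster schedule, there is no damage for a drug to prevent.

Your coatings are in the position of that drug. All three supports might pass, and you could buy one that releases hemoglobin into your cultures.

Reactive scaffolds that appear equally benign after an hour can cause considerable, very unequal lysis after a day. Continued ion exchange is a plausible but unproven reason. Set up independent triplicates for 1 and 24 hours at 37 °C, starting at 90 mg per 0.9 mL of 1% cells. Subtract cell-free scaffold blanks, and scale each harvest between its own saline and water-lysed controls. Closed saline tubes probably exaggerate the damage, so shortlist on the 24-hour result and confirm it in your culture medium before ordering.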